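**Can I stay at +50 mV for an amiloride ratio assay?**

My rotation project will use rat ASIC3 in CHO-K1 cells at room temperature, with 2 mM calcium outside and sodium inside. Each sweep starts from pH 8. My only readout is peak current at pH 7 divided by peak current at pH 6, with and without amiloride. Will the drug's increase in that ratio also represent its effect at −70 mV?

**Best answer**

Yes. Holding positive becomes a problem when you measure amiloride's acidic shift in steady-state desensitization, which nearly disappears at +50 mV with sodium inside. That experiment involves conditioning the channels in mild acid before testing them. You start every sweep at pH 8 and measure only potentiation at pH 7 relative to pH 6, which does not change with voltage.

Calculate the ratio with and without drug in each cell, keeping the solutions otherwise identical, and divide the drug ratio by the control ratio. Go ahead at +50 mV.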